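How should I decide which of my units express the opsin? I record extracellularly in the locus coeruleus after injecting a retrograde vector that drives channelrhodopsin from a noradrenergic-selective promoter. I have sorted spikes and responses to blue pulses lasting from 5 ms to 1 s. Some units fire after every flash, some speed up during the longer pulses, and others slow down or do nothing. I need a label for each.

**Best answer:** Count a unit as tagged if long pulses reliably raise its firing, even when brief flashes fail.

Use ten to twenty 1 s pulses at about 20 mW, 15–20 s apart. Compare each pulse's spike count with that of the preceding second, and require a consistent rise (paired permutation test, p < 0.01) plus matching evoked and spontaneous waveforms. Pilot these settings, then fix them. Unaffected or inhibited units are untagged if nearby responses show that light arrived.

The usual demand for prompt, precise spikes would cost you roughly a third to a half of your light-excited units, and so would filing slow ones as ambiguous. These neurons charge slowly, so latency and jitter mostly reflect photocurrent size. Timing rules guard against excitation through neighbours, but activating noradrenergic cells appears to inhibit their untransduced neighbours.

That evidence comes from young rat slices, the loss estimate is rough, and other labs' results are mixed. Check that your expression is confined to dopamine β-hydroxylase-positive cells, and use collision testing where a unit's identity is critical.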